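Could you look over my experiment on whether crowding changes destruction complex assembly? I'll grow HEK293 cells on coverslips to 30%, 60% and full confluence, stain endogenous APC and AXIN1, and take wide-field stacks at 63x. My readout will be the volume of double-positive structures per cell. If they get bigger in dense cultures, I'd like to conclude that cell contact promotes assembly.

Counting double-positive structures as native complexes is customary, but unsafe in HEK293: its own adenoviral E1B-55k packs APC, AXIN1, DVL2 and tankyrase into large perinuclear bodies. Because labs see different patterns, co-stain E1B-55k in your cultures at every density. Location alone can't identify an artifact, so repeat the series with E1B-55k and control siRNA, confirming depletion by immunoblot. Expect any large bodies to contain the viral protein and most to disperse. Then run the densities in a line without E1B-55k, and claim a crowding effect only if it appears there too.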